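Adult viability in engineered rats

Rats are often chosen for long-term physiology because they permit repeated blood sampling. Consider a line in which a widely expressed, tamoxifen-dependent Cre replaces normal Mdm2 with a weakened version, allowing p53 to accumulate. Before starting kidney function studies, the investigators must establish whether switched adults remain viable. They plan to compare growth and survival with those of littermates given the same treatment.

Delivery can decide the apparent answer. When p53 is poised to respond, intraperitoneal tamoxifen in oil may cause life-threatening intestinal injury in an otherwise viable genotype. Matched controls lack the sensitivity and cannot reveal this. Subcutaneous injection can avoid the injury without sacrificing recombination. Because support comes from just one mouse allele, pilot an approved, rat-appropriate dose subcutaneously, with daily weighing, gut histology and PCR for switching. Before declaring the genotype lethal, compare routes at the same dose and recombination. Illness confined to abdominally injected mutants implicates the procedure acting on sensitized tissue.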